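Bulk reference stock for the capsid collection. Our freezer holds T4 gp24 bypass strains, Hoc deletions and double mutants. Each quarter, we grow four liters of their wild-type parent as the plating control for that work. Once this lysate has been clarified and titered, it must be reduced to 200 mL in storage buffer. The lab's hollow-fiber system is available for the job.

1. Confirm the strain on the label. Particles lacking both gp24 and Hoc can lose infectivity under pumped filtration and default to size exclusion. This batch is the parent, which has both proteins.
2. Run the standard hollow-fiber exchange and concentration, because wild-type heads need no special handling here.
3. Record recovery as (final titer × final volume)/(initial titer × initial volume), since titer alone does not show yield.
4. Refrigerate the stock and retiter before use, so that control dilutions are accurate.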